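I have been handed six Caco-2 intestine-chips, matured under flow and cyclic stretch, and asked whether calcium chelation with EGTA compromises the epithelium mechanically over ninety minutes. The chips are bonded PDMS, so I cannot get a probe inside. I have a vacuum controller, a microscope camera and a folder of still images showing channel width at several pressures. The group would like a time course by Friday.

My first thought was to take more stills and look for extra stretch. But PDMS supplies nearly all the stiffness, so I could lose the entire epithelium without resolving a change.

Recoil is more promising. If chip and tissue act as parallel springs k and dampers η, then τ ≈ (η_device + η_tissue)/(k_device + k_tissue). Cells can enlarge the numerator while barely touching the denominator. A mature layer can take recovery from roughly 0.7 s to a second, far more than generic monolayer properties would suggest. Since my pump controls load, the quantity I want is the retardation time, τ_c.

1. I will use the stills to check that steady strain is linear in pressure, as the standard linear solid model requires.
2. Before dosing, I will hold about 10% stretch until steady, vent abruptly and film for at least five seconds at ten or more frames per second. The membrane moves vertically, so I must watch focus.
3. I will convert width to strain, skip any instantaneous jump, fit ε(t) = ε_rest + A·exp(−t/τ_c) and inspect the residuals. Repeated releases will give me the scatter.
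4. I will repeat this throughout the exposure, alongside untreated chips, which should hold steady, and image the junctions for comparison.
5. I will trypsinize for about an hour, confirm that the cells are gone and measure again with identical pneumatics. This baseline is essential because it captures both the PDMS and any venting lag.
6. I will report τ_c against that baseline, reading a decline as likely damage only if it exceeds the scatter between releases and chips.

Other labs have had mixed results, so I will test one chip intact and stripped first. If the values match, I will check maturity and venting speed. Friday's plot will describe the whole assembly and will not give a tissue Young's modulus.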